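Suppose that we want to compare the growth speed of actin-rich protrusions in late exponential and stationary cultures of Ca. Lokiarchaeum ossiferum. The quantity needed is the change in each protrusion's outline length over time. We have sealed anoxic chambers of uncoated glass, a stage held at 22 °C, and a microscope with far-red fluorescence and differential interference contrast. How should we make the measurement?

Adhesive coatings are the usual worry in motility work, but this glass is bare. A subtler concern is that the structures contain an unusual version of a familiar protein, and tools that recognise the familiar version can report its relatives as missing. SiR-actin and FastAct_X barely stain these cells, probably for that reason, while original FastAct labels them but seems to halve protrusion growth speed.

Both difficulties require a measurement that depends on something binding actin. Here only the outline is wanted, and transmitted light reveals it through differences in refractive index, whatever kind of actin lies inside.

Use the ordinary method for following cell shape. Film by differential interference contrast every 10–30 seconds, align each movie on the cell body, and draw kymographs along the protrusions. Divide length change by time, and report the speeds without correction.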